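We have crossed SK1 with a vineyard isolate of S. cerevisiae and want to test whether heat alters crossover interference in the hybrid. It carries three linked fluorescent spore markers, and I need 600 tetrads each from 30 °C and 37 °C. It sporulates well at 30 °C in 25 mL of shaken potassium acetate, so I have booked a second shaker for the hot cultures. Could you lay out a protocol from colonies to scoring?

Base the experiment on sporulation plates at both temperatures. At 37 °C you are near the upper limit, where even SK1 barely sporulates in liquid although most of its cells do so on agar. A failed flask could wrongly persuade you to lower the temperature or use a brief heat pulse.

SK1 hybrids often sporulate on plates at 37 °C, but some do not, and direct evidence against liquid is narrow. Use your shaker for a side-by-side pilot and let tetrad yield decide.

1. Inoculate at least three independent colonies into separate 5 mL YPD cultures and grow overnight at 30 °C. You need no acetate pregrowth.
2. Centrifuge gently for two minutes and resuspend each in 450 µL sterile water.
3. Spread 150 µL per plate on medium made with 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. Put one plate from each colony at 37 °C and another at 30 °C, so that only temperature differs. Allow ten days, and run a time course before trusting an earlier harvest.
5. With a bent pipette tip, lift a quarter of the lawn into 1 mL water, taking more if necessary. Leave asci for imaging undigested, and score within three days of ending incubation.
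6. Make two counts of at least 200 cells. Efficiency equals asci divided by the sum of asci and unsporulated cells. Tally four-spored asci separately, because one-spored and two-spored asci can become more common in the heat.
7. Divide 600 by the fraction of all cells that are tetrads. If that were one fifth, you would screen about 3,000 cells.
8. Dissect about 24 tetrads per condition to check viability. This says nothing about spores in incomplete asci.
9. Confirm that every marker segregates 2:2 before calling crossovers, since lost fluorescence can resemble recombination.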